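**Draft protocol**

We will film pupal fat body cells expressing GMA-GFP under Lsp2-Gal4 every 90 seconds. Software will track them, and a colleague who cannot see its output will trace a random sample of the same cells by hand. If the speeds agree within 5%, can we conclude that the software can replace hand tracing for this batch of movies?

**Comments**

Biased hand tracing is the usual objection, but your colleague works blind. There is also a label bound to the cells' motor apparatus, and measuring aids can disturb living processes, as when excess metal added to follow bacterial metal export slows the tracer's exit, possibly by inhibiting the cells.

GMA-GFP does alter speed here, despite good images and previous use, which is why LifeAct-GFP is preferred for estimating natural speed. To mislead you, however, that change must enter your conclusion. Both methods read identical recorded movements, and your claim covers only this batch. Agreement would support it however fast unlabelled cells travel.

1. Keep the GMA-GFP line.
2. Calculate path length over duration by both methods, using identical frames.
3. If the paired speeds agree within your limit, track the remaining cells automatically.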